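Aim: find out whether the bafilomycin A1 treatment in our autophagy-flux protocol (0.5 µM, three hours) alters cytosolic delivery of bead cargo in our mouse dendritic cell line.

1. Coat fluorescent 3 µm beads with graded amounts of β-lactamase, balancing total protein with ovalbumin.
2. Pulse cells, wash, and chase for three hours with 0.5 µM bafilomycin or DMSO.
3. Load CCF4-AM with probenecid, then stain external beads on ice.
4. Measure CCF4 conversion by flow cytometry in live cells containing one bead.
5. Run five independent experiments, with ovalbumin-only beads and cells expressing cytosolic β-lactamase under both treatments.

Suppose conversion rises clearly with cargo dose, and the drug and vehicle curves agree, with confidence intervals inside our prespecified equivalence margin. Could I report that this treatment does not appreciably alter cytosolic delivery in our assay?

Matching curves are only informative if the readout had room to move. Because β-lactamase turns over many substrate molecules, modest delivery can exhaust CCF4 and conceal a difference. Here, though, conversion rises clearly with cargo dose, so the assay is responsive over the range you are comparing. Balancing with ovalbumin also keeps the total protein load from changing along that curve.

Bafilomycin might alter uptake, dye loading or cell health. Adding it after the pulse and analysing live cells with one internal bead largely removes uptake and toxicity as explanations. The ovalbumin-only beads check background conversion under each treatment, while the cells expressing cytosolic β-lactamase check for gross interference with the reporter. Probenecid is present in both arms. Reversal during dye loading is also unlikely to erase an effect, since bafilomycin washes out slowly and delivery has already had three hours to proceed.

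The reporter must also survive the phagosome in an active form. In a strongly acidifying, degradative cell such as a macrophage, bafilomycin could preserve much more enzyme and thereby mask reduced export. Dendritic cell phagosomes are generally milder, although cell lines vary. More importantly, your question concerns how much active cargo reaches the cytosol, which already includes both survival and transfer. Opposing effects would complicate a claim about the membrane-crossing step itself, but would leave your stated conclusion intact.

An ineffective drug exposure is another possible reason for agreement. However, 0.5 µM for three hours is well above what is normally needed to inhibit the vacuolar proton pump. You are also asking about this particular treatment as used in your protocol, so the conclusion does not require proving that delivery is independent of acidification.

I would go ahead and report it as you propose, that this treatment does not appreciably alter cytosolic delivery in your assay. With a clear dose response and intervals inside your prespecified margin, I am fairly confident that the risk of a misleading equivalence result is low.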